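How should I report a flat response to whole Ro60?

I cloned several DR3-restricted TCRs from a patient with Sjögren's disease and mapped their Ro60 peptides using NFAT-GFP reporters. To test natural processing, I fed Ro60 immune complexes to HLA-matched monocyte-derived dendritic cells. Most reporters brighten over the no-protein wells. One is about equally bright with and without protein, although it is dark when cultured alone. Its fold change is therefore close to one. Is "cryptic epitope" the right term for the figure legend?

Those data do not support that label. Your dendritic cells express Ro60, so the no-protein wells may already contain the epitope. If the reporter is responding to it, extra protein could make little difference even though processing works well.

Repeat the coculture with anti-HLA-DR or matched isotype, each at 10 µg/mL, making sure the unloaded wells get them as well as the loaded ones. In parallel, try monocytes or blood mononuclear cells from the same donor. Use 50,000 reporters overnight with 50,000 dendritic cells or monocytes, or 300,000 mononuclear cells.

Work out two differences in percent GFP-positive cells. Unloaded with isotype minus unloaded with blockade measures the HLA-dependent baseline. Loaded minus unloaded measures what your protein adds. Compare both with replicate noise and an irrelevant TCR.

A blockable dendritic cell baseline, together with a blockable rise on loaded monocytes, would fit a naturally processed epitope that dendritic cells already display. Nobody yet knows how common this is. Before naming endogenous Ro60 as the source, knock it down and test other donors sharing only the restricting allele, since alloreactivity and cross-reactivity are blockable too.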